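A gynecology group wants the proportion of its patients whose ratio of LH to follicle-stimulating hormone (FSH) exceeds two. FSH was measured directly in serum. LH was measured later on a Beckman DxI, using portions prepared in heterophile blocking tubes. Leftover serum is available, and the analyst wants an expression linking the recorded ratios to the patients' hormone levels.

Let L be untreated LH and F be FSH. Treatment multiplies each reading by k, so the recorded ratio is kL/F.

Removing false signal would give k below one. On Beckman, however, the tubes can add signal: k is usually near one but reaches roughly 2 to 40 in a substantial minority. Patients therefore cross the threshold falsely, and no common divisor restores them.

Recalculate using untreated LH. Because evidence is limited, also measure k = treated/untreated on Beckman and Roche. A large k on Beckman alone indicates an artifact.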